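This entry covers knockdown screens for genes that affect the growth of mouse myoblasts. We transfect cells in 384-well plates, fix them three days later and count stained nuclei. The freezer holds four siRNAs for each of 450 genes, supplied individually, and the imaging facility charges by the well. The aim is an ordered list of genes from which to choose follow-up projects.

Most error in siRNA data belongs to the sequence, so it returns in every repeat. Averaging four separate wells softens this bias, but one mixed well can rank genes as reproducibly for a quarter of the imaging.

1. Combine each gene's siRNAs at 5 nM each. Holding the total at 20 nM probably dilutes individual off-target effects.
2. Perform two independent transfections. The second exposes failures, and more add little if they agree.
3. Calculate y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells. This makes plates comparable, provided most genes have little effect.
4. Rank genes by mean z to reduce noise.
5. Put leftover wells into new sequences against the leaders, tested individually, because off-target hits also replicate.

Laboratories disagree about pooling, so check it in myoblasts first. Run some genes in both formats with equal replication, and correlate each with averaged scores from another vendor's siRNAs. Expect low correlations, bootstrap the difference over genes, and switch only if singles clearly win.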